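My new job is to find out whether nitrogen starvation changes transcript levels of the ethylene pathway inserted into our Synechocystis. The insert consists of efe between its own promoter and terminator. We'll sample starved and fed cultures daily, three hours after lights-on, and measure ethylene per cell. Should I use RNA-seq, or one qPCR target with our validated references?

Daily rhythms are the obvious worry, but both groups get sampled at the same point in the light cycle. What makes me pause is reading a pathway from a single amplicon. In a multigene operon, stress can send some transcripts up and others down while the measured one stays level, so the pathway gets wrongly labelled unresponsive.

That requires other genes in the pathway, left unmeasured. This insert has just one, encoding the ethylene-forming enzyme, so measuring efe is measuring every gene I've been asked about. RNA-seq would mostly tell me about the host.

I'll take the qPCR route, with one amplicon inside efe, and plot its daily fold change with confidence intervals beside ethylene per cell.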